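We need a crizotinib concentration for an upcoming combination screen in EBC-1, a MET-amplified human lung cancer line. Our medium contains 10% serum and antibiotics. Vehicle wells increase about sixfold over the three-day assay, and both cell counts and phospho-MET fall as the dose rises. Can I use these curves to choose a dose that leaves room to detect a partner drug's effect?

Yes, use the curves you have. The medium becomes a concern when Met-amplified cells still require hepatocyte growth factor (HGF), as some freshly derived tumor cells do even in serum, EGF and insulin. Their controls stall and hide the drug's effect, so they need HGF from first plating and testing with and without it. Your controls expand sixfold unsupplemented, which rules out that problem.

1. Keep your present medium. Adding HGF could weaken the inhibitor response.

2. Convert counts to doublings using log2(final count/starting count), and fit doublings against log concentration.

3. Choose a dose that removes roughly a quarter of the vehicle doublings, leaving room for further inhibition.

4. Confirm that dose on a fresh passage in the screening plate format.

5. Include vehicle, each single agent and each combination in the screen.

Laboratories report differing ligand requirements for amplified cells, so check any new line separately. For this one, a starting count with each run will confirm that the controls are still growing well.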